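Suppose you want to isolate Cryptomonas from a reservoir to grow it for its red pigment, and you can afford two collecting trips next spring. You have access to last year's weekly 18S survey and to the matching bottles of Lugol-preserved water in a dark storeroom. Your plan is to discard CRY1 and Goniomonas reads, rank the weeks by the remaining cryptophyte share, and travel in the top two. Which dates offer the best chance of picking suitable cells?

Count the plastid-bearing cryptophytes in the stored bottles before ranking any weeks. The reason follows from what each measurement contains.

Your pipette samples cells. If pigmented Cryptomonas occur at N cells per milliliter, searching V milliliters offers about N × V candidates. You therefore want dates with high N.

Sequencing samples gene copies. With R cryptophyte reads remaining after your exclusions and T eukaryotic reads in all, it gives R/T. As T includes every other eukaryote, this fraction can change while N stays constant.

A read enters R through its resemblance to a reference sequence, and nothing in that step tests for a plastid. The distinction has practical weight. Early spring reservoir metagenomes can yield cryptophyte reads named mostly Cryptomonas and Teleaulax/Plagioselmis when the surface water holds hardly any pigmented cryptophytes. That water is instead rich in plastid-free cells that bind a cryptophyte probe, few of which belong to CRY1. This need not hold at your site, but it means that a high R/T is no guarantee of a high N.

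A settling chamber gives N directly, which leads to the procedure.

1. Settle a measured volume from each bottle and count cryptophytes with plastids, tallying Cryptomonas-shaped cells separately.

2. Calculate N = n/(v × f), where n is the Cryptomonas tally, v is the volume settled and f is the fraction of the chamber examined. Measure the cells and multiply N by their mean volume to plot biovolume too.

3. To learn whether reads could guide later collections, take six to eight dates spanning the bloom and both sides of it. Compare filtered reads with all plastid-bearing cryptophytes, each as a proportion of identical taxa and size classes. Accept reads as a relative guide, with spot counts, only if they follow the cells.

Book the two trips around the highest counts of pigmented Cryptomonas, leaving a little flexibility for an early or late spring.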